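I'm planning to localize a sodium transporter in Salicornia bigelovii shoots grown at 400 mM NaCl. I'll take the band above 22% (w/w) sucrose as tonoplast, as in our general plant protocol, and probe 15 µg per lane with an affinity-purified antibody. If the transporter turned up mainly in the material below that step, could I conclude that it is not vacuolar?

Your fractions would get their names from where membranes settle in other plants. An expectation imported like that assumes that the new material is built like the old, and points to the wrong place when it isn't. Microscopists meet this when they enlarge cells in swelling gels: a trypanosome's surface microtubules end up farther apart than the gel's expansion predicts, probably because structures swell differently, so a narrow search misses their spacing.

Your upper band is an equally narrow search. A vacuolar transporter in heavier vesicles would fall outside it, and you would assign it to the wrong compartment.

That is a real prospect, because tonoplast isn't always lightest. In S. bigelovii shoots it sits at an estimated 26–31% sucrose (1.11–1.13 g/mL), so most passes through 22%. Run a continuous 20–45% gradient for about 14 hours at 100,000 × g and 4°C. Across twelve fractions, measure density and compare your transporter's profile with V-ATPase for tonoplast, P-type H⁺-ATPase for plasma membrane and PsbA for thylakoids. Return to steps only when you can set them around the measured V-ATPase peak.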